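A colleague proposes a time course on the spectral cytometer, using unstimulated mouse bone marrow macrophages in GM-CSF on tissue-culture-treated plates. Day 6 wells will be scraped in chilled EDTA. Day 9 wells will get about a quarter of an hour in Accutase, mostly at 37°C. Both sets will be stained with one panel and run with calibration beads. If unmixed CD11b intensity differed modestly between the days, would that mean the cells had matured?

That result would not establish maturation, because the harvest changes along with the day. In these cells, the warmer, longer Accutase treatment itself alters CD11b intensity somewhat relative to EDTA, and neither beads nor unmixing corrects that. On both days, use Accutase for 10 minutes at room temperature only, then scrape gently. This keeps CD11b in line with EDTA values. F4/80 remains moderately different, so compare each quantified marker, in matched live gates, with spare wells scraped after 15 minutes of EDTA on ice. Revise the harvest before starting the time course.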